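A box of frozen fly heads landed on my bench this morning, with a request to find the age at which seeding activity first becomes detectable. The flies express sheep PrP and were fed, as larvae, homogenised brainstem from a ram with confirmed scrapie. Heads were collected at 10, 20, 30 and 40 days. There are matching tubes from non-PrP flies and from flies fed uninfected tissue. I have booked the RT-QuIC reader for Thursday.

Is there any reason these heads would be unsuitable for RT-QuIC? There would be if the larvae had received blood or plasma, which can cause climbing loss and early death with no detectable seeding. These received brainstem, and brain inocula do give seeding. Thursday's booking stands.

I will homogenise equal numbers of heads in equal volumes and run replicate wells at our standard dilution. Each plate will get a known positive seed and unseeded wells, and I will spread the ages across plates so that plate differences cannot mimic a trend. The threshold, cutoff time and replicate rule will be fixed beforehand.

At each age, I will compare exposed PrP flies with those fed uninfected tissue. The non-PrP heads will show whether residual inoculum contributes, which matters most at day 10.

Then I will report the earliest sampled age that meets our rule while both controls stay negative. Any younger negative groups will go down as below detection. The request concerns detectable seeding, and this measures it directly.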